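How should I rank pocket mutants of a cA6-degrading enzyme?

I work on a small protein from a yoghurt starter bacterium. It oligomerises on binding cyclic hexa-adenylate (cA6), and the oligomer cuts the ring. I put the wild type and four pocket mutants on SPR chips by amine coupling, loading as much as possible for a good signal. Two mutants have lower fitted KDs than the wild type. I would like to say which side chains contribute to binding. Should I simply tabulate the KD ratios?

Make that table with a non-cleavable analogue instead. On a packed chip, your protomers can join up and cut cA6, and the fit treats the loss of fragments as unbinding. A mutant that merely cuts more slowly can therefore appear to bind better.

If the enzyme uses the ribose 2′-OH for attack, order fully 2′-fluoro cA6 and verify by HPLC that the protein leaves it whole. Then validate it on the wild type. Make about six surfaces, halving the coupling concentration each time from 1 µM, and run both ligands on each. Graph KD against immobilised RU. With turnover, the natural ring's KD declines as the surface gets sparser, while the analogue's stays level. The value at which the decline stops is your intrinsic KD, and the analogue should match it. Should the analogue vary too, look into avidity or mass transport first.

Now divide each mutant's analogue KD by the wild type's. Do this even for variants that look monomeric by light scattering, since brief assembly can still allow cleavage.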